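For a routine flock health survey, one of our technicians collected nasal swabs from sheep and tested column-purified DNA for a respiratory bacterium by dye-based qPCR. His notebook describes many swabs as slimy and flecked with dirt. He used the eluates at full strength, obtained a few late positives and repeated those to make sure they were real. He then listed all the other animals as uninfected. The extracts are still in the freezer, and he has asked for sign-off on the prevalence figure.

The slime and dirt in the notebook matter more than anything on the plate. Columns do not reliably rid such samples of inhibition, which can flatten a true positive completely. By repeating only the positives, he left the most doubtful results unexamined. Sign-off should wait for the following work.

First, he should measure total DNA in each eluate. Around 200 ng in a 20 µl reaction deserves suspicion, although no threshold has been validated and the DNA itself may not be the culprit.

Second, and most importantly, he should mix one volume of every eluate with nine of water and run it beside the full-strength version. The correct melt peak in either well makes the animal positive. A tenth of the template costs only about 3.3 cycles, and inhibition can cost far more, so his tally could grow severalfold.

Third, he should take the diluted Cq minus the full-strength Cq. An unaffected extract gives about 3.3, matching the magnitude of the standard slope, while a clearly smaller or negative figure shows inhibition. Because the worst extracts have no full-strength Cq, he should choose the routine dilution by counting animals detected only at each strength. The supporting evidence is slim, and if nothing is rescued and the shifts are normal, full strength remains best.

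Fourth, he should quantify inhibited samples as ten times the diluted result, using another dilution or a spike to test for lingering inhibition.

Fifth, he should check some positives and negatives by conventional PCR with sequencing, since related organisms can also give a band.

Finally, he should replace "uninfected" with "no shedding detected." Most carriers may still escape a nasal test. A prevalence figure calls for the cleaner, richer nasopharyngeal sample, taken by guiding a long swab ventromedially up one nostril to a depth gauged from the eye's inner corner.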